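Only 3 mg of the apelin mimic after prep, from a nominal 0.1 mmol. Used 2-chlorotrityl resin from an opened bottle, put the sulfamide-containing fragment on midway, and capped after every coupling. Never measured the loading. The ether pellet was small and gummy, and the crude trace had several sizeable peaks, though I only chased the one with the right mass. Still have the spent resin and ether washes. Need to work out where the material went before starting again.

My best bet is low loading, compounded by chains capped at the fragment coupling. Moisture deactivates 2-chlorotrityl resin, which would explain the small pellet, but not the extra peaks.

Start by assigning those peaks by LCMS. An acetylated chain ending just before the fragment means that coupling failed, while one ending just after means the next did. Unacetylated pieces split at the sulfamide suggest breakdown during cleavage. If your fragment is a tripeptide with a central azasulfurylglycine, also look for chains that gained only its N-terminal residue. That suggests breakdown on activation, and calls for temporary Fmoc on the sulfonyl-bound hydrazide nitrogen, with Alloc on the N-terminus.

Next, evaporate the ether washes and analyse the residue, since a gummy pellet often means incomplete precipitation. Recleave the spent resin for an hour and check that too. If both are nearly empty, suspect loading or early loss from the linker, which acidic coupling mixtures can cause. Spent resin can no longer tell you the original loading.

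For the repeat, use fresh resin, warmed before opening. Load with 1.2 equivalents of amino acid and 4 of DIPEA in dry dichloromethane for two hours, then cap with methanol. Measure Fmoc release then and again before the fragment, as a drop reveals chain loss. Couple 1.5 to 2 equivalents of fragment overnight, and check a test cleavage before capping so you can still recouple. Finally, concentrate the TFA before adding ten volumes of cold ether. If the linker is shedding chains, move to preloaded Wang, unless the C-terminal pair includes proline.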